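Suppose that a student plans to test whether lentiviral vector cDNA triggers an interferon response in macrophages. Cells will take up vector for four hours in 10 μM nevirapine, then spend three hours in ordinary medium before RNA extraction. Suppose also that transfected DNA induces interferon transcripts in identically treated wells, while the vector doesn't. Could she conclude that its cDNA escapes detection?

The response to transfected DNA answers the natural objection that these cells cannot sense DNA at all.

Her stimulus, however, has to be manufactured by an enzyme that was recently inhibited. Ending an exposure does not necessarily end its effect, and when production stays low, a silent detector may simply have had nothing to detect. She could credit the vector with concealing cDNA that it has scarcely begun to make.

In 293T cells, the same nevirapine treatment is followed by hours of little synthesis, where one might expect stalled particles to rush to completion. No mechanism is established, and macrophages may behave differently, but she cannot assume that fresh medium supplies a timed dose of cDNA.

The conclusion must wait for a recovery curve. She should measure early and late cDNA alongside interferon RNA at washout, at hourly intervals and over the following days. Untreated and continuously treated wells, given the same medium changes, will define normal synthesis and leakage, with all cDNA values expressed against one untreated reference. A missing interferon response becomes informative only after cDNA has demonstrably accumulated and the cells have had time to react.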